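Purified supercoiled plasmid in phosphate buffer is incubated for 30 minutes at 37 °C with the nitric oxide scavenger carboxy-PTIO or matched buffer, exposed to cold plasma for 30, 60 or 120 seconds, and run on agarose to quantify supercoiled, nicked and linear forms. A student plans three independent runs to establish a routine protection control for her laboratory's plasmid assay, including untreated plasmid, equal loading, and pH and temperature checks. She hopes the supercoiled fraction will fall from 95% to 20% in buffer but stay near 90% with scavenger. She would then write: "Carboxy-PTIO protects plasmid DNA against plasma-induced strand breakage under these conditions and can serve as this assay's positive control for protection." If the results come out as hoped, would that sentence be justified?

I'll start with the size of the hoped-for effect. If breaks fall randomly, a drop from 95% to 20% supercoiled means ln(95/20), or about 1.6, new breaks per plasmid. A drop to 90% means about 0.05. That smaller figure is close to densitometry noise, so I wouldn't quote a precise protection factor, but a 70-point gap across three independent runs would be unmistakable.

Could the scavenger run out? I don't have its concentration or the plasma's radical output, and it might be consumed by 120 seconds. But exhaustion that mattered would appear as lost supercoiled DNA. If the fraction stays near 90%, its capacity was sufficient for these exposures.

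Next I wonder about specificity. Hydroxyl radicals react with most organic solutes at nearly diffusion-limited rates, and phosphate competes poorly, so carboxy-PTIO could easily protect without nitric oxide being involved. That would undermine a claim about mechanism, but her sentence makes none. Intercepting any damaging species counts as protection. Likewise, the nitrogen dioxide it makes from nitric oxide could do harm, but any resulting breaks are already included in the net result.

Could the gel fake protection? One nick releases the supercoils, and a small nitroxide cannot reseal and rewind the plasmid. General dimming of the stain would cancel in within-lane fractions. Selective loss of damaged DNA would have to remove nearly four fifths of the material to turn 20% into 90%, which would be obvious with equal loading. Nicking by the compound during preincubation would work against the hoped-for result, and 90% against an untreated 95% leaves little room for it anyway.

That leaves unequal treatment conditions. The matched buffer and the pH and temperature checks cover vehicle effects, acidification and heating, while three independent runs guard against a chance weak discharge. A positive control needs to give large, repeatable protection in this particular assay, and that is what she would have shown.

So yes, if the results come out as hoped, the sentence is justified as written, and she should go ahead as planned.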